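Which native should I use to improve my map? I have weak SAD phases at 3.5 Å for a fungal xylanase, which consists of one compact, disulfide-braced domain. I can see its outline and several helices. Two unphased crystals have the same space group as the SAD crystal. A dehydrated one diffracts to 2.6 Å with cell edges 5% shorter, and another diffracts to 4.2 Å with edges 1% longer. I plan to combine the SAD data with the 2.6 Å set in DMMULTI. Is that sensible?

Yes, use the 2.6 Å set. A shrunken cell causes trouble when the protein has domains that shift on dehydration, so that one operator cannot match the density throughout the mask. In that case you would start with the closest cell. Your enzyme is a single compact, braced domain and should move as a rigid body, so the larger cell difference simply gives you more independent information. Index consistently, mask the molecule, locate it in the smaller cell and refine the operator. Then average, extend the phases and check that connectivity improves.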